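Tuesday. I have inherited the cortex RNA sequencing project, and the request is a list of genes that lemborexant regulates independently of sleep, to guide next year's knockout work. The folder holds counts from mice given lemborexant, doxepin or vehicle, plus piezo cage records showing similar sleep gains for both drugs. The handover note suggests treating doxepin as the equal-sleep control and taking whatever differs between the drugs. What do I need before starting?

My list depends on that control really sleeping as much. Piezo reads stillness and steady breathing, so doxepin mice lying sedated but awake could pass as asleep. I would then label ordinary sleep-responsive genes as sleep-independent. Subtracting vehicle won't help, because the error varies by drug.

I'll request EEG/EMG under all three treatments at our doses and dosing time, and check that the confidence intervals exclude substantial between-drug differences in total and NREM sleep. Until then, I can only call these genes different between drugs, with sleep duration still a candidate cause.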